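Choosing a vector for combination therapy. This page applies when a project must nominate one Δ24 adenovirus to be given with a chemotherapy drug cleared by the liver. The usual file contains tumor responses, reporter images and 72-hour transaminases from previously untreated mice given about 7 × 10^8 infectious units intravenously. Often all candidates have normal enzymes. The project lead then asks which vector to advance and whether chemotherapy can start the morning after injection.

Teams usually advance the most potent candidate with normal enzymes, but that could put chemotherapy in the middle of an unmeasured liver insult. The rise accompanying capsid-associated Kupffer cell loss can disappear by 72 hours.

1. Defer nomination until candidates and vehicle have been sampled at both 12 and 48–72 hours in one experiment. The later sample remains essential because viral gene expression is linked to delayed, sometimes severe damage.
2. Obtain ALT, AST, LDH and particle doses, since ALT and infectious units alone can conceal capsid differences.
3. Record weights and clinical signs, including those at 10–30 minutes, to corroborate the chemistry. Apply predefined humane endpoints.
4. Compare candidates within each window by ANOVA and Tukey's test, and advance one acceptable in both.
5. Before scheduling the drug, map that vector at 6, 12, 24, 48 and 72 hours against vehicle, as patterns differ among laboratories.
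6. Test the combination separately, because toxicities may add. Make no claim of patient safety, since human adenoviruses replicate poorly in mice.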